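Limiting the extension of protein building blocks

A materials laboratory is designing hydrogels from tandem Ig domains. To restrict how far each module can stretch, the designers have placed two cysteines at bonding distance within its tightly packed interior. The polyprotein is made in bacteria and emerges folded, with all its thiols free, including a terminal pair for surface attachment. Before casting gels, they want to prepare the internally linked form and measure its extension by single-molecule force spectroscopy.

Good geometry does not ensure that a disulfide will form. The surrounding fold appears to keep oxidant away, so rate constants for free thiols are misleading, and several days of peroxide treatment may leave most modules unlinked.

The remedy is catalysis by copper. Protein freed of chelators and reducing agents is held overnight in 1 mM CuCl₂ and 0.3% hydrogen peroxide. Some domains convert in the refrigerator, while others may require room temperature, so both are tried.

The attachment thiols become oxidized as well. They are recovered by adding TCEP to 20 mM for 30–60 minutes on ice, during which burial protects the internal bond. A sizing column then transfers the protein into 10 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.2.

Linked modules lose around 0.4 nm of contour length for every residue trapped. Their share of all unfolding events estimates the yield, provided that pulling also opens the unlinked modules. Experience is limited to a few titin constructs, so a designed protein should be compared with untreated material for step size, intact mass and aggregation.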